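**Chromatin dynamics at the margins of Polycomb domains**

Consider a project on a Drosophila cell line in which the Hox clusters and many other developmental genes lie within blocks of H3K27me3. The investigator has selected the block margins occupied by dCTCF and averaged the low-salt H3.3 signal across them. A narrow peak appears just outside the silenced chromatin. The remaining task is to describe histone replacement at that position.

H3.3 follows turnover across the genome, but the relationship can reverse within a class of sites. Both are high at GAGA factor sites, whereas dCTCF-bound margins combine an H3.3 peak with locally reduced incorporation of new histones. Therefore, determine the direction by metabolic labeling in the same cells, comparing the peak position with its flanks and allowing for nucleosome occupancy. If labeling is unavailable, report enrichment only, and add that existing measurements favor slower replacement there. Those measurements are averages from one cell line and do not settle any individual margin.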